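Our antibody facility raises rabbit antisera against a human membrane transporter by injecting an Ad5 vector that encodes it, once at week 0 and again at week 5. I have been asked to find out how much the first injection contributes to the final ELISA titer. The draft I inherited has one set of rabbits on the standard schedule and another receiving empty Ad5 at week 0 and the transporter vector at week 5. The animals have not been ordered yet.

What will those control rabbits be carrying by week 5? They will probably have immunity to Ad5, which could blunt their only dose of transporter vector. In mice, earlier Ad5 usually reduces or abolishes antibody and CD8 responses to an antigen it later encodes. A weakened control would flatter our first injection.

So I need rabbits given buffer and then transporter vector as my main reference. I will keep the empty-vector group, add a buffer-only group for background, and match dose, route and timing.

On mean log titers, standard minus buffer-first answers the facility's question. Empty-first minus buffer-first measures the vector's own effect, and standard minus empty-first isolates the insert's contribution. Those last two add up to the first. An anti-Ad5 ELISA at week 5 will confirm exposure.

I cannot assume rabbits follow mice, and even mouse findings vary between labs. Antibodies sometimes rise, as with epitopes displayed on the capsid fiber. I will put a two-sided confidence interval on the vector effect and check its direction here.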